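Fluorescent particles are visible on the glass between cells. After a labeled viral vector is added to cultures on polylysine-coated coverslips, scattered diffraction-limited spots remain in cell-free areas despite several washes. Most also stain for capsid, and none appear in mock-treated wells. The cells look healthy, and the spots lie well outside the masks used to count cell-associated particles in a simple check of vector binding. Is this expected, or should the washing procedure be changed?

Yes, this is expected, and your washes are fine. Polylysine binds vector particles readily, and the capsid staining and clean mock wells indicate that this is what you are seeing. They fall outside your masks, so they don't affect the count, and harsher washing would mainly risk losing cells.

Carry on with the same washes and mask settings for every well. It is worth saving a few cell-free fields, because those spots make a handy reference for single-particle brightness and for setting your detection threshold.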